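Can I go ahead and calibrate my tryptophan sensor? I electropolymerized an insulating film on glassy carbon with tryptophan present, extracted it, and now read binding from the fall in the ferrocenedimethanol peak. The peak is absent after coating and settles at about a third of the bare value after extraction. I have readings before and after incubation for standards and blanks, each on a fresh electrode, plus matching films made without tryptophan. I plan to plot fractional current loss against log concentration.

The usual approach is to keep your probe and plot S = (I₀ − I)/I₀, using the peaks before and after incubation. It fails when extraction leaves a thin film barely hindering ferrocenedimethanol, so that rebinding goes unseen. On thin anionic films, ferricyanide is then the better choice. Your extracted film, however, holds the peak to a third of bare, so it clearly still limits the reaction. Keep ferrocenedimethanol and calibrate as planned, checking your blanks and plotting the non-imprinted films alongside to see how much response is nonspecific.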